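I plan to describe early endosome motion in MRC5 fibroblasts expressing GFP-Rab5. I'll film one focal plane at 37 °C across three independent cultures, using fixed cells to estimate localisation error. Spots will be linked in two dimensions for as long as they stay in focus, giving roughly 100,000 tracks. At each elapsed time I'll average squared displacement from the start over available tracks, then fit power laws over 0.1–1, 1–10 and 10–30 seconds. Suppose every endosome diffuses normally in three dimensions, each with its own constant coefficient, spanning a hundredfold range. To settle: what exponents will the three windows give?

For a fixed population of normal diffusers, the lateral mean squared displacement is 4〈D〉t, so heterogeneity alone leaves the exponent at 1. Here, however, the population changes with elapsed time, because fast endosomes leave focus first.

As a rough example, take a focal depth L of 1 µm and coefficients spread logarithmically from 0.001 to 0.1 µm²/s. The characteristic escape time, L²/(π²D), runs from 100 seconds for the slowest to 1 second for the fastest, overlapping the fitting windows. The mean coefficient among survivors is then about 0.02 µm²/s at 0.1 seconds, 0.016 at 1 second, 0.005 at 10 seconds and 0.003 at 30 seconds. This sevenfold decline substantially flattens the curve, however many tracks are collected.

Localisation error also matters early. A precision of 30 nm adds about 0.004 µm², against a signal of roughly 0.008 µm² at 0.1 seconds. Subtracting the fixed-cell offset should largely remove this, but it cannot correct the selective loss of tracks.

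The likely result is therefore an exponent near 1 in the first window and apparent subdiffusion in the later two: roughly 0.9, 0.5 and 0.5 in this example, after noise correction. Exact values depend on focal depth and the distribution of coefficients, and the slope returns towards 1 once only the slowest endosomes remain. To expose the artefact, use a fixed cohort of tracks lasting through each whole window, which should give exponents near 1, or track through the full cell volume.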